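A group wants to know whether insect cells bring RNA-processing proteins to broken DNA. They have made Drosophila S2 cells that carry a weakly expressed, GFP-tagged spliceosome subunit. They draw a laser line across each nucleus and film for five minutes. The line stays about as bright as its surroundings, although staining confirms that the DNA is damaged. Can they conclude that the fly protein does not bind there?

The usual first move is to raise the laser power, but that addresses only one term. Before sites saturate, bound protein is proportional to sites × affinity × free protein. Dividing by total protein gives:

Enrichment ∝ sites × affinity × free fraction.

A subunit mostly occupied in splicing can therefore give almost no stripe despite plentiful sites. Hold the laser constant and vary the last term.

Compare dim cells with cells expressing a few times more, recording brightness before damage. Separately, pretreat dim cells for about an hour with vehicle, a transcription inhibitor or a splicing inhibitor. The human-cell doses, 50 μM DRB and 100 nM spliceostatin A respectively, need checking in flies. Subtract background, then divide the line's fold change by that of the nucleus. Use undamaged regions and GFP alone as controls.

If all three interventions reveal stripes, availability plausibly limited recruitment. This explanation comes from one protein in human cells, so check that the drugs speed photobleaching recovery in undamaged nuclei. A revealed stripe does not establish that the native protein normally accumulates.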